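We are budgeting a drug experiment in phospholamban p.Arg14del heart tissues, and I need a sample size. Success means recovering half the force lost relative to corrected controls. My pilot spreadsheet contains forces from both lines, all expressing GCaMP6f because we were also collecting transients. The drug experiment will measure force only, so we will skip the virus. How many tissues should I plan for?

A quick power calculation would probably set the recovery target too low. Sustained GCaMP6f can strengthen these mutants and slightly weaken controls, so your pilot may already be partly treated, with half or more of the deficit hidden.

Repeat it across batches, giving each genotype no virus, empty vector or sensor. Set the target to 0.5 × (mean control force − mean mutant force) using virus-free tissues, and calculate sample size from their variability. Compare sensor with empty vector in both lines before reusing old data, because evidence beyond one patient background is lacking.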